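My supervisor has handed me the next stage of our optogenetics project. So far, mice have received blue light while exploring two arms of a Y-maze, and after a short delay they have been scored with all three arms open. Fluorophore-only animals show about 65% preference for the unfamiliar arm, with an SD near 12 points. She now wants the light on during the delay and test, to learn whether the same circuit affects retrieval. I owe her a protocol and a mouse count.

It is tempting to keep 65%, since the controls have no opsin. But they can still see. Light during sampling is over before scoring starts, whereas light during the delay and test can take controls down to about chance, leaving no deficit to detect. Visual distraction is only the suspected cause. The evidence is limited and does not separate delay light from test light, so I need to check our own rig.

First, I will plan for controls at 50–55%, as a working judgment. Preference is novel-arm time divided by time in both goal arms, making chance 50%.

Second, I will cover the connector and implant and accustom the mice to flashes outside the maze. Neither precaution is a proven fix.

Third, I will pilot tethered, opsin-free mice with no light, sample light, and delay-plus-test light, using separate groups or counterbalanced sessions weeks apart. This step decides the project. We go ahead only if the last condition is clearly above chance.

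Fourth, I will size the groups from that condition. The expected difference is D = f × (control mean − 50), where f is the fraction of preference removed. Each group needs about 16 × SD²/D² mice for 80% power at a two-sided 5% level. With our SD and complete abolition, a 65% baseline needs 11 mice, while 55% needs 93. At 50%, no number is enough.

Fifth, if the pilot hovers near chance, I will change the design. Sample-phase light still addresses encoding. For retrieval, I could use novel-object recognition or rewarded T-maze alternation, accepting that they measure somewhat different processes.

Finally, I will test controls against 50% separately for each schedule before comparing groups. If every group is at chance, I will report a failed assay, which tells us neither that retrieval was impaired nor that it was spared.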